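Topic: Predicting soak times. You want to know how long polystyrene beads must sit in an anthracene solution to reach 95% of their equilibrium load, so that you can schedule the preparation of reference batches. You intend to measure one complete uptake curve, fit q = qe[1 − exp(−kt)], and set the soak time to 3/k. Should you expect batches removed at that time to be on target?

They may well be underloaded. Such curves commonly rise quickly and then slowly, and your fit blends the two, often giving twice the slow-phase k and sometimes ten times.

Refit using q = qe − (qe − q0)exp(−kt), with q0 free and the origin deleted. Even if q0 is small, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], starting from zero (r0 is the initial rate and τ the transient's relaxation time). If k drops substantially, record the phases separately. Read the time to 95% from each refitted curve, and schedule the longer one.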